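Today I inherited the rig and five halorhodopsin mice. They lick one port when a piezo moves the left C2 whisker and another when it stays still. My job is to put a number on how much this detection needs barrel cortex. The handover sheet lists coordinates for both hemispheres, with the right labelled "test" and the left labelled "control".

Can I trust that second label? Silencing only the right cortex can favour "no", and silencing only the left can favour "yes". Their difference would then inflate my number.

I need right, left and both together, with equal light per site, each judged against laser-off trials. I'll include zero deflection among the amplitudes. Not every lab sees the same pattern, so I'll check whether false alarms move oppositely with single sites and settle back with both. If so, I'll report the bilateral loss of psychometric slope, expecting a much more modest sensory effect.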